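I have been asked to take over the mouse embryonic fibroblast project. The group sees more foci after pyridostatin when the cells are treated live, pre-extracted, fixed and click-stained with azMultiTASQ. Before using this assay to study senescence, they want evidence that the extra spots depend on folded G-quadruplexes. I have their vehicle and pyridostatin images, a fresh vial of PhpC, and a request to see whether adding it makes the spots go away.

I first need to know what PhpC does alone. Under this protocol it can increase foci, modestly in nuclei and severalfold in cytoplasm. The combination could then look as spotty as pyridostatin alone, even with most of the ligand's effect blocked. Support for that rise is thin and comes from cancer cells, so I must measure it in fibroblasts.

The old images cannot serve as controls. I will run vehicle (V), ligand (L), PhpC (P) and both (PL) side by side. PhpC goes in at 20 µM, an hour ahead of a four-hour pyridostatin exposure, initially at 2 µM.

With thresholds fixed and nucleoli masked, I will get separate nuclear and cytoplasmic means. My question is whether the step from P to PL is smaller than the step from V to L. Provided L/V is clearly above one, I will compute R = (PL/P)/(L/V) for each independent repeat and test whether log R is negative.

I also need PL − P below L − V, with unsaturated counts, since a high P alone lowers R. P/V gets its own plot.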